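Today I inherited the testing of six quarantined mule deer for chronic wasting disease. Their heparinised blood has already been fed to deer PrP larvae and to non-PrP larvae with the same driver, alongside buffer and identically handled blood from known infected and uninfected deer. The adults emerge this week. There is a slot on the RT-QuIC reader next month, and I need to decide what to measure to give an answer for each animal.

I need to follow these flies alive. Unlike brain, infected blood speeds climbing loss and death without producing detectable seeding, so that plate could falsely clear every deer. I will test climbing repeatedly, fit one slope against age per vial and log deaths three times weekly. A deer is presumptively positive if its PrP flies decline significantly faster than uninfected-blood controls while its non-PrP flies do not. Earlier death strengthens that call, and negative heads cannot undo it. With no validated cutoff, I will seek independent confirmation in the deer's own samples.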